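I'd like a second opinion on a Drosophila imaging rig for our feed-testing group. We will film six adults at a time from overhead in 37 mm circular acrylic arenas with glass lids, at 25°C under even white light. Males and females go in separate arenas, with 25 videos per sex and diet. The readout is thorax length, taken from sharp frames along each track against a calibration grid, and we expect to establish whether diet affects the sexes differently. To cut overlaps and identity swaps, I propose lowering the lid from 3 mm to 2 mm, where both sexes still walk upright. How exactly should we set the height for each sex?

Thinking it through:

A lower lid could matter differently for the two sexes because females are larger and have less clearance. It might alter their walking speed, turning or contact with neighbours more than it does for males. That would be a real concern for a behavioural comparison, but the readout here is thorax length. The thorax is a rigid structure whose size is essentially fixed once the adult cuticle hardens, so a change in activity during filming cannot change it.

The lid could still affect how that length appears. Compression or a strongly pitched posture would distort the overhead projection, but both sexes walk upright at 2 mm, which makes this a small concern. Selecting sharp frames along each track also means that a slower fly merely supplies different frames of the same thorax. If anything, the lower lid should help by reducing climbing, overlaps and variation in distance from the camera.

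Magnification is the remaining issue. A female thorax sits slightly higher than a male one, but a difference of 0.2 mm at a working distance of, for example, 200 mm changes the scale by only 0.1%. That offset would also be nearly identical across diets, leaving very little to imitate an interaction between sex and diet. Separate heights would offer no evident gain and would tie a difference in the apparatus to sex. Occasional identity swaps matter little when the six flies share a sex and diet and the video is the unit of replication.

Go ahead with 2 mm for both sexes, measured from the floor to the underside of the glass and set with identical rigid spacers. Calibrate as usual through the lid, with the grid at about thorax height, and measure frames showing a level dorsal view. It is very unlikely that this height will bias the comparison.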